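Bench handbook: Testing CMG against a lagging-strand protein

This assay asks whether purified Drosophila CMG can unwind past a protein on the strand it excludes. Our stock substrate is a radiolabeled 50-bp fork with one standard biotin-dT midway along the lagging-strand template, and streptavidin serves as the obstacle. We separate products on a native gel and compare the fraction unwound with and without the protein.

The customary setup coats the fork with streptavidin before CMG arrives. Pre-binding can halve unwinding, apparently by hindering loading, which looks like failed bypass.

1. Substitute traptavidin or use a PEG4 spacer, because streptavidin leaves standard biotin-dT in duplex DNA unaided.
2. Check retention on the fork with free biotin and no helicase, at the assay's temperature and duration. Single strands retain streptavidin and would falsely reassure you.
3. Incubate 5 nM bare fork, 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C, so that loading is unobstructed.
4. Add excess traptavidin. Try 5–10 minutes and verify saturation by gel shift, since unoccupied forks present no obstacle.
5. Add 2.5 mM ATP to start unwinding, with excess biotin to prevent rebinding. Allow 10 minutes at 30°C.
6. Stop with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor. Run the gel without heating, to preserve duplexes and complexes.
7. Include roadblock-first and roadblock-free reactions, because interference depends on the substrate. Inhibition confined to the roadblock-first reaction points to loading.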